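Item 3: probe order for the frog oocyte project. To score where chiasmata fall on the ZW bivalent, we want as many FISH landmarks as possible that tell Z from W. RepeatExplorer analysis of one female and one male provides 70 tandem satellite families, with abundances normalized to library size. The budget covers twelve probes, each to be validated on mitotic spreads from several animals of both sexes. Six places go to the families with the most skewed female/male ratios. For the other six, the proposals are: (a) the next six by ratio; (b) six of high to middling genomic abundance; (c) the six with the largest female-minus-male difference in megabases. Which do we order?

A female carries Z and W and a male two copies of Z, so a family's female excess reflects its amount on W minus its amount on Z, plus any autosomal difference between the two animals. Library normalization handles sequencing depth, but cannot separate sex linkage from individual variation in array size. Validation in several animals will expose misleading candidates, although only after the budget is spent.

The less visible risk is that all twelve probes validate and still make a poor map. Strongly female-biased satellites tend to accumulate where W has stopped recombining, often in the same heterochromatic block. Twelve signals there would identify W repeatedly while supplying little more than one landmark, away from the chiasmata. Placing crossovers requires marks at separate positions along both chromosomes.

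The first six probes already pursue strong skew. Taking the next six by ratio would probably add more of the same region, or rare families whose ratios are noisy and whose arrays are hard to see. Option (a) therefore adds least.

Ranking by megabase difference is more attractive, because it favors visible arrays with some evidence of sex linkage. Yet with one animal per sex, a modest polymorphism in a large autosomal family can outrank a real Z–W difference. Where the excess is real, it again favors expansions on W. The ranking also puts Z-enriched families last and passes over those present in similar amounts on both chromosomes.

Those last families can be especially useful. A satellite distinguishes Z from W if it lies at different positions, or forms one band on one and two on the other, as inversions and local amplification can cause. Read counts cannot reveal such patterns. Families of high to middling abundance are likely to give clear signals, often at several sites, so each probe offers several chances of a positional difference. Some will prove purely autosomal, which is a real cost, but this set is the likeliest to complement the six already chosen.

Order option (b), and validate all twelve on mitotic spreads as planned.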